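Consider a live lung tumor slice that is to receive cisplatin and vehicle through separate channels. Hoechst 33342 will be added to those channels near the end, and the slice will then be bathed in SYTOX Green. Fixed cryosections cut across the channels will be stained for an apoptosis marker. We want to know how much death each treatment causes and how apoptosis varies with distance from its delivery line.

Both dyes spread to all nuclei when fixed sections of such a slice are hydrated. The order of measurements follows from this.

The distance we need is d = x − c, where x is a stained cell's position across the section and c is the delivery center. Finding x requires antibodies, and therefore liquid. Finding c requires a localized Hoechst band, which survives in dry sections but is lost in liquid. Hence we need two images, and the dry one must come first.

Subtraction requires shared coordinates, so the images must be aligned. Sliding the apoptosis peak onto the band would assume the answer. Tissue shape supplies an independent guide, making the alignment workable, although the error it contributes to d is not established.

By the same logic, SYTOX Green identifies death in culture only before sections are wetted. Its reliability in dry sections is unsettled, which leaves the intact slice.

Therefore, count dead cells before fixation, photograph the sections dry, immunostain, align by outline, and measure d from each dry band's midpoint.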